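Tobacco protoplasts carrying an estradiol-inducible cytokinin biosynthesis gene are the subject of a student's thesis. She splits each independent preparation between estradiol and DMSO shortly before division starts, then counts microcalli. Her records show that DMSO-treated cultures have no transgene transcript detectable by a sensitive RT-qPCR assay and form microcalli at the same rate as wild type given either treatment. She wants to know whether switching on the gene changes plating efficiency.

Compare estradiol with DMSO within the transgenic line, pairing cultures from the same preparation.

**Question 1. When would that comparison mislead, and does it here?**

It misleads when background expression of a dose-sensitive gene already changes the phenotype. The solvent control is then a low dose, and identically treated wild type must become the main reference. Her uninduced cultures have no detectable transgene expression and behave like wild type, so that concern does not apply.

**Question 2. How should she calculate the effect?**

She should divide microcalli by protoplasts plated, averaging subsamples within each well. For each preparation, she then takes the logarithm of induced efficiency divided by DMSO efficiency. Back-transforming the mean and its confidence limits gives the fold change. Her sample size is the number of independent preparations.

**Question 3. What can she conclude?**

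An interval wholly above one supports promotion, and one wholly below supports inhibition. Estradiol alone is an unlikely explanation because wild type does not respond. The conclusion covers the line, dose and induction time she used.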